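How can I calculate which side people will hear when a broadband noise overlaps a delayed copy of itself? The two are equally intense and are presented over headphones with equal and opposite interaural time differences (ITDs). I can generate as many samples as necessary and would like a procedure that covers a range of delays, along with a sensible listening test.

Most people would take long-term spectra, find that phase favors neither side, and let the level difference at 500–750 Hz decide. That can predict the lag when listeners hear the lead, because it ignores both the remaining spectrum and moment-to-moment timing.

The most important step is to compare gains across all frequencies f. For delay D and ITD magnitude T, they are 2|cos(πf(D+T))| on the leading side and 2|cos(πf(D−T))| on the lagging side. If D equals T, the lagging side is never weaker, so predict the lag. At longer delays where the stronger side alternates, predict the lead. With T = 0.25 ms, expect that switch by 0.5 ms.

Next, estimate the overlap's bias. Momentary ITDs tend to favor the lead while within-band envelopes climb, so give those moments extra weight:

1. Add the sounds at each ear and pass them through gammatone filters covering 0.2–1.5 kHz.
2. Obtain Hilbert envelopes and phases, and divide interaural phase by 2πf to get instantaneous ITD.
3. Differentiate each envelope. For each ear and band, subtract the derivative's mean during the overlap and divide by its standard deviation there, giving z.
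4. Compute 1/(1+exp(−z)) and multiply the left and right weights.
5. Build weighted ITD histograms over the entire stimulus, average across bands and about 100 samples, and inspect their shift and skew.
6. Confirm that the unweighted overlap histogram centers near zero and that weighting produces no shift with independent noises.

In the listening test, subtract independent-noise responses from identical-noise responses to estimate the overlap's contribution. Expect it to grow with duration and vanish by delays around 16 ms. Offer a two-image response, especially beyond about 4 ms.

The weighting is a plausible account, and the behavioral evidence is narrow. Pilot your own ITDs and delays near the reversal, calibrate any angles, and test clicks or narrowband sounds separately.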